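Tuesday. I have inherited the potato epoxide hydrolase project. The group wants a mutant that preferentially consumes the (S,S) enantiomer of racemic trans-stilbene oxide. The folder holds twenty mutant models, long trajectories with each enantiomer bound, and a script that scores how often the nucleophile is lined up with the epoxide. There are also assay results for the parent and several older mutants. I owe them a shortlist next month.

What sits on the attacked carbon? A phenyl, so that script could be guessing. Ring alignment and crowding probably decide things only as the bond forms, which these trajectories never reach, whatever their length. I won't drop anyone's design on those scores.

I need each enantiomer's lowest ring-opening transition state, optimized by DFT in a pocket model of 300–350 atoms. I'll rank by E(unwanted) − E(wanted), favoring large positive values with accessible barriers. The method's track record is short, so the assayed mutants go first, and any reversals must come out correctly.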